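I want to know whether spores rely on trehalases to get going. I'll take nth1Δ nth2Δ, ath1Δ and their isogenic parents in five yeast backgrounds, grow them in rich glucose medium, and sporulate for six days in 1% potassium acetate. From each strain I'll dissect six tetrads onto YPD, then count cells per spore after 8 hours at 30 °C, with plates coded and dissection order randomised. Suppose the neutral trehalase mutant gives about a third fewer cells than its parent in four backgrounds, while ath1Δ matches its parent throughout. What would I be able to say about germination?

The count at 8 hours reflects both the time taken to produce a first bud and the speed of later divisions. A third fewer cells corresponds to about 0.6 of a doubling, or roughly 50 minutes at a 90-minute cycle.

If germination were entirely normal, slower growth would have to supply that deficit. Allowing roughly four hours for germination and outgrowth leaves only two or three divisions, so doubling time would need to be about 25 to 30% longer. That is unlikely, because cells growing on rich glucose contain little trehalose and neutral trehalase mutants grow about normally there. Spores, by contrast, hold a large store that is mobilised on waking. Parallel doubling times would confirm this cheaply.

Dead spores could also lower the mean, but roughly a third more of the viable spores would have to be lost. That would be obvious from colonies on the same plates, and such spores should be scored separately.

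The result would support the conclusion that neutral trehalase activity promotes timely germination and early outgrowth in four of five backgrounds, while Ath1 makes no detectable contribution. Spores that still form colonies do not absolutely require it. The experiment would not separate Nth1 from Nth2 or identify which stage of waking is delayed.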